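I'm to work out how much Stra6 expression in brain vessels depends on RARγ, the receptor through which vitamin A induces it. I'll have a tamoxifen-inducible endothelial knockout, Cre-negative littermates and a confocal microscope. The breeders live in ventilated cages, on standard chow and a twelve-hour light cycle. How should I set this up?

I get to choose when the receptor goes, but its stimulus will have been arriving with every meal until then. Animals bring their past into an experiment, because a state can outlast whatever established it. Mice housed alone around the time they watch others being shocked later learn fear less well than group-housed observers, in the same test, for unknown reasons.

My equivalent of housing is the chow, which is rich in vitamin A. Stra6 will already be on, and much of it lingers for weeks after deletion, probably as previously made protein. I'd credit other receptors and underestimate RARγ. A longer wait won't reliably help.

So deletion has to precede induction. I'll put dams on vitamin A-free food at embryonic day 14 and wean the pups onto it, watching their growth. At four weeks, both genotypes get 2 mg tamoxifen intraperitoneally daily for three days. At five weeks I'll restore vitamin A at 14,000 IU/kg, which brings back the control signal, and at six I'll collect brains.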